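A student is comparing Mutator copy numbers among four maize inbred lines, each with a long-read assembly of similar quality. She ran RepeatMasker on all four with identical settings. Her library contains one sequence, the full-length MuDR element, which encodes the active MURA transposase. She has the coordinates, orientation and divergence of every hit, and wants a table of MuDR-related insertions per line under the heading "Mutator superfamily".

**Question 1. When does a superfamily count from RepeatMasker need further support?**

It needs support when the library's classification has never been tied to a transposase. The program passes each entry's name to all its matches, so a wrongly named entry puts its whole family in the wrong row. This is a particular concern for Mutator in vertebrates. In that situation, one translates the consensus and checks that its catalytic DDE domain aligns with those of trusted members of the superfamily before counting anything.

**Question 2. Does this student need to make that check?**

No. Her only library entry is MuDR, whose transposase is known to function and is a defining member of the superfamily. It is one of the references against which a doubtful family would be tested. No entry of uncertain identity contributes to her hits, so she can keep the heading and count directly.

**Question 3. How should she produce the table?**

She should follow the ordinary procedure:

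1. Apply the same score and length cutoffs to all four outputs.
2. Join fragments that belong to one insertion, using their proximity, orientation and positions within MuDR.
3. Count the two terminal inverted repeats of an element as one insertion. This matters most here, because nonautonomous Mu elements share MuDR's ends but can have unrelated interiors, and so can appear as two separate hits.
4. Total the resulting loci for each inbred, listing full-length and partial matches separately.
5. Give the library sequence, assembly versions and cutoffs in the legend.

The legend should also say that the figures cover insertions detectable with MuDR. Maize has more distant Mutator-like families that a single nucleotide query will miss, but these lie outside her question.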